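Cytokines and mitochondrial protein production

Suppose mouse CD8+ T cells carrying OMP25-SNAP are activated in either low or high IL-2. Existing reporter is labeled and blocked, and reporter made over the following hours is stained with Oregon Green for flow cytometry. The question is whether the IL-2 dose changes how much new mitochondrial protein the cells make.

Measure straight after staining. Give the cells two or three cold washes, acquire them directly from ice, and subtract the tag-negative median.

The customary 37°C dye washout allows autophagy to erase signal in a subset within roughly 30 minutes to two hours. A culture containing more of these cells would appear to synthesize less, however carefully timing was matched.

Treat any warm interval as a degradation chase. Incubate separate portions with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. A gap that opens later and narrows with bafilomycin reflects clearance.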